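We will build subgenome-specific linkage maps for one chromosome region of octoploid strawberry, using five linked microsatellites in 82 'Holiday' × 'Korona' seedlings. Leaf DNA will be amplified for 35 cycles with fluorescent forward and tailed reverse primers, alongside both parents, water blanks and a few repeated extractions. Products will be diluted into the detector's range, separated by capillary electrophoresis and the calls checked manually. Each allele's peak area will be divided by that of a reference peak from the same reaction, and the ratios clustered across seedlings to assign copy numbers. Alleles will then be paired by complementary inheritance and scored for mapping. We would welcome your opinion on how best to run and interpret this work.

Let's follow one allele. It leaves the leaf with its homoeologues and shares their tube, inhibitors and temperature changes. During cycling, a longer repeat or primer mismatch may put it behind, especially before the reaction plateaus. Could that disguise its dose? The handicap would have to vary enough between seedlings to blur a twofold step. Since it meets much the same conditions each time, we expect shifted but separate clusters.

Taq then sometimes slips, while the tailed primer encourages uniform A addition. Our molecule waits stably in the cold and dark, is denatured, and reaches the detector at its original length or as stutter. Stutter matters mainly when it lands on a weak neighbouring allele, which we can correct using seedlings lacking that neighbour.

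Finally, we compare it with the reference. If that peak segregates, every ratio in a seedling shifts together, which we can readily spot by comparing several peaks.

The plan is sound. We should choose references with constant dose, calibrate clusters separately for each allele, and check them against parental doses and expected segregation, such as 1:1 or 1:2:1. Complementary alleles should account for one copy per parent per subgenome. We leave ambiguous calls missing and confirm pairings across linked markers. With 82 seedlings, one recombinant represents about 1.2 cM, so very close markers may remain unordered.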